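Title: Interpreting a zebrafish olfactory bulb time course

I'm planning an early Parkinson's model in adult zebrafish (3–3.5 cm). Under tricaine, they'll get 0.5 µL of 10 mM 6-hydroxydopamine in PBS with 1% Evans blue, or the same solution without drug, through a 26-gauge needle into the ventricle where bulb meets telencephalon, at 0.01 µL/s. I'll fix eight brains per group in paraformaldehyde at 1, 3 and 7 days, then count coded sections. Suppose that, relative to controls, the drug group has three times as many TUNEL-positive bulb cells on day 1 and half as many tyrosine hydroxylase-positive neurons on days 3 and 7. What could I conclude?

A dopaminergic neuron in the bulb first experiences anaesthesia, a nearby puncture and about 50 seconds of infusion. A 26-gauge needle is roughly 0.45 mm wide and 0.5 µL is substantial for this brain, so some cells may be torn, compressed or stressed by the dye. However, a neuron in a control fish experiences all of this too. To explain a threefold rise in TUNEL and a halving of tyrosine hydroxylase (TH) counts, the injections would have to be consistently much more damaging in one group, which is unlikely with the same needle, volume and rate. Injury might sensitise cells, but the excess still depends on the drug.

Over the following minutes, the neuron takes up 6-hydroxydopamine through its catecholamine transporters and suffers oxidative damage. The drug also oxidises in PBS while awaiting injection, and oxidation outside cells can harm neighbours lacking those transporters. The solution should therefore be fresh, cold and shielded from light. Decay cannot explain away a positive result, although bystander damage means that the TUNEL-positive cells need not all be dopaminergic.

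By day 1, a lethally injured neuron may be fragmenting its DNA, and by day 3 it may have been cleared, so the order of the findings fits cell death. A surviving neuron could instead reduce its TH, which in the bulb depends on sensory activity, and escape the count. This could contribute to the deficit, but the preceding wave of death makes it less convincing as the whole explanation.

The supported conclusion is that 6-hydroxydopamine causes early bulb cell death beyond that caused by injection, followed by a roughly 50% deficit in TH-positive neurons with no evident recovery by day 7. Dopaminergic neuron loss is the likeliest reading. This establishes an acute lesion relevant to early Parkinson's disease, while selectivity, progression and impaired smell would need their own measurements.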